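A rapid test strip is supposed to trap a target already tagged with gold-labelled antibody. When the same antibody does the tagging and the trapping, extra gold reagent can fade the line, probably by covering the sites needed for capture.

Or take a protein binding labelled DNA in a gel assay. Add enough random DNA and the signal disappears, even for a selective protein, possibly because the protein is tied up elsewhere. Both warn us that an occupied partner can look like an unwilling one.

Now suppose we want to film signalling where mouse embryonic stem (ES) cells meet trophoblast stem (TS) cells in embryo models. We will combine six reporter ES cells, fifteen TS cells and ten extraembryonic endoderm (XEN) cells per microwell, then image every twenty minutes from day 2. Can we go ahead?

Ask who else wants the partner, since whatever covers it denies access to others. ES is our target, XEN our gold reagent, and TS our capture line. We might record silence and conclude that TS sends no signal, when it never touched ES.

Unlike random DNA, XEN needs no huge excess, because it grips ES harder than TS does. Merely going from five cells to ten can turn an embryo-like structure into wrapped ES with TS outside. Labs disagree on this, so test both doses first, holding ES and TS constant. Stain the three lineages on days 1 and 3, and film at a dose that preserves the junction and later covers both compartments.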